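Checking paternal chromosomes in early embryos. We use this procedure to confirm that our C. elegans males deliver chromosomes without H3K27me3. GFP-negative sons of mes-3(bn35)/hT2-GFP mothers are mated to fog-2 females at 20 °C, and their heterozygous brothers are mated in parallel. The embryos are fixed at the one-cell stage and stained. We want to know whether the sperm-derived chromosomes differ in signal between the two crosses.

The choice of mother matters when the readout is adult sterility. That response to unmarked sperm reportedly needs mes-3/+; fem-2(ts) mothers, feminized at 24 °C, with offspring reared at 15 °C. Here the embryos are fixed at one cell, and the readout is the mark that the sperm delivered. No sensitization is needed, so use the fog-2 females as usual.

1. Isolate females as L4 larvae before adding males, so that every embryo has a known father.
2. Mate overnight, then dissect and fix both groups together, because fixation affects signal strength.
3. Stain for H3K27me3 and DNA. The DNA stain locates chromosomes that lack antibody signal.
4. Select embryos whose parental chromosome sets are still separate, so that each can be measured alone.
5. Use the oocyte-derived set as an internal staining control. If both sets are dark, suspect poor antibody access.
6. Compare paternal signal between crosses at identical imaging settings. Loss confined to the homozygous fathers' embryos confirms that their sperm lack detectable marking.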